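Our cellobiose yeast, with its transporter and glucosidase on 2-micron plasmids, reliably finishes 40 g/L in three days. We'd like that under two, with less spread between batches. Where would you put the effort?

I'd put the effort into integrating both genes, then evolving the stable strain on cellobiose. Variation in 2-micron copy number and plasmid loss are the likeliest sources of spread, and with two plasmids many cells carry a poor ratio of transporter to enzyme. Evolving first risks gains that depend on copy number and disappear on rebuilding.

Before cloning, spend a week on the current strain. Compare your usual inoculum with starting ODs of 5 and 10, using cellobiose precultures harvested at the same growth stage. You need to go from about 0.55 to over 0.83 g/L/h, and more cells with less lag may get you there. Measure sugars and ethanol, and plate on selective and nonselective medium to check plasmid retention.

Then I'd work in this order:

- Integrate multiple copies at delta sites or several defined loci, using strong promoters such as TDH3 and TEF1. Single copies will probably be slower than your plasmids, so screen a few dozen clones with varied gene ratios.
- Favour uptake, which is often limiting. If you use CDT-1, try the faster F213L variant. CDT-2 saves energy but is generally slower, so switching is worthwhile when speed is the goal.
- Evolve three or four lines from your best clones on 40 g/L cellobiose under production aeration. Transfer before the sugar runs out, for roughly 50 to 100 generations, then test single colonies.

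To find which step limits your strain, add extra copies of each gene separately and compare consumption rates. Watch for cellotriose and cellotetraose too. The glucosidase makes these when cellobiose builds up inside the cell, and their slow reuse can drag out the finish. If they are prominent, try more glucosidase or one with less transglycosylation before adding transport.

If the rate fades late without them, check nitrogen and hold the pH near 5 to 5.5. Judge the final strain on at least three independent seed trains, including one grown for 30 generations without selection.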